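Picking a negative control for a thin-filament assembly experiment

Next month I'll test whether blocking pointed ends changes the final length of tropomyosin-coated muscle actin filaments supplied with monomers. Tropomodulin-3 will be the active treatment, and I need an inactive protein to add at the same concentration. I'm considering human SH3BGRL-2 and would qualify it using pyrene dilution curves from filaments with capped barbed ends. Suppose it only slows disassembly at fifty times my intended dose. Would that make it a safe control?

A dose that does nothing to shrinking filaments can still strongly inhibit growing ones. On purified skeletal muscle actin, the related proteins SH3BGRL and SH3BGRL-3 block pointed-end growth at roughly 100 to 250 times lower concentrations than they need to slow disassembly. Tropomodulin-3 lacks that disparity. Whether it carries over to SH3BGRL-2 or coated filaments is an open question, but if it does, your control would be a second active treatment.

Test growth on your coated filaments first. Prepare seeds from 0.8 µM filamentous actin and 8 nM capping protein. Incubate with SH3BGRL-2 for final concentrations of zero, 1/100, 1/10 and 1 times its half-maximal disassembly dose, plus your intended dose. Include 0.2 µM tropomodulin-3. Add 2 µM monomers, 8% pyrene-labeled, in polymerization buffer and read the initial slopes.

If halving growth takes about the full disassembly dose, one midpoint describes the protein. If neither protein inhibits, check your barbed-end capping. If SH3BGRL-2 alone fails, or speeds assembly, use microscopy to look for new filaments, which could conceal inhibition. Finding no extras means it is weak against growth too.

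If the low doses inhibit strongly, titrate both proteins in the growth assay, starting at low nanomolar levels. Titrate both in disassembly as well. For that, polymerize 10 µM actin, 20% labeled, with 0.1 µM capping protein, incubate with test protein, dilute to 0.5 µM actin and fit exponentials, keeping the filaments coated throughout. Normalize to samples without test protein and report each midpoint with its assay. Should slowing growth require micromolar amounts, test monomer binding by sedimentation velocity, because tying up monomers also slows assembly.

Use SH3BGRL-2 as your control only if it leaves assembly unchanged at your working dose. Otherwise, choose another protein.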